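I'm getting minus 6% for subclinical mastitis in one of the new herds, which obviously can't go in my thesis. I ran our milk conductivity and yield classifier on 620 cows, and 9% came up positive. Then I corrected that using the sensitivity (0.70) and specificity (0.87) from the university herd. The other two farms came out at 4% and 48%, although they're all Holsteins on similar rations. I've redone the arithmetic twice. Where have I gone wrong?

Your arithmetic is fine, give or take rounding. The trouble is almost certainly that the university herd's specificity doesn't apply on this farm. A specificity of 0.87 means 13% of healthy cows test positive, so even a herd with no mastitis should give about 81 positives out of 620. You found about 56, and the correction can only account for that by going negative. Specificity here is probably at least 0.9.

The likeliest reason is a measurement difference. Conductivity depends on sensor calibration, milk temperature and whether you measure foremilk, individual quarters or whole milkings. Next is herd composition, since parity, days in milk and milking interval affect your inputs even among Holsteins on similar rations. Third, 0.87 may simply be imprecise. If it came from 100 healthy cows, its interval runs from about 0.79 to 0.92, which could cover the discrepancy.

Check that interval first, then plot conductivity and yield by farm, within parity and lactation stage. If the whole conductivity distribution is displaced, check the sensors against a standard solution, and consider retraining on ratios between quarters or deviations from each cow's own baseline. If the farms agree once stratified, use separate error rates for those groups.

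Don't trust the 4% or 48% yet either, as they rest on the same assumption. Ask each farm for its milk recording somatic cell counts, which may give you a reference for free. Use records close to your test date and the same case definition as before, commonly above 200,000 cells per mL. Failing that, test around 50 classifier positives and 100 random negatives per farm, and weight each group by its share of the herd to estimate prevalence directly.

If you can't get reference data, report the apparent prevalences with a Bayesian estimate that lets sensitivity and specificity vary by farm. Avoid just truncating to zero. Evidence that the classifier's accuracy doesn't transfer between herds is a legitimate thesis result.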